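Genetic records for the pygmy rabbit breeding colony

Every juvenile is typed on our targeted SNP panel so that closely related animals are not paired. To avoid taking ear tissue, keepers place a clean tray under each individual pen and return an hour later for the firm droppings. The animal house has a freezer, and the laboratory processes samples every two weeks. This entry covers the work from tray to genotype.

These pellets reach us fresh and firm, so their coating of rabbit cells can be washed off before freezing. Shaving them after freezing can forfeit most of the panel.

1. Place one pellet in a wide tube with 800 µL of PowerFecal Pro CD1 lysis buffer. It needs room to move. Avoid soft caecotrophs, for which the procedure is untested.
2. Cap and shake immediately, leaving the pellet unbroken. This step matters most, as still buffer recovers far fewer loci.
3. Remove the pellet, which probably takes most plant debris and inhibitors with it.
4. Freeze the liquid at −20°C at once and use it within a month. Warmer or longer storage has not been validated.
5. Start the kit's extraction directly from this liquid, because it now holds the host DNA.
6. Score samples by uncalled loci divided by panel loci, since DNA yield also counts microbes and feed.

Performance in koalas does not guarantee performance in rabbits. Before routine use, check missingness and genotype agreement in replicate pellets, and settle a shaking time and force for all keepers.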